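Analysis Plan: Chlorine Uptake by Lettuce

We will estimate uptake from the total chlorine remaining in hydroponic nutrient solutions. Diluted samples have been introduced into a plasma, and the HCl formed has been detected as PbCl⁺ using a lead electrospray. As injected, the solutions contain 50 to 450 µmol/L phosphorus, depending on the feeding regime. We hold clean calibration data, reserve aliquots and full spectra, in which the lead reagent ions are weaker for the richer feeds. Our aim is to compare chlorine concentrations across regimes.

The natural first move would be to divide PbCl⁺ by the summed reagent ion intensity. We will not do this, because with lead in a phosphorus matrix, reagent ions fall about three times as much as the chlorine response. They become PbH₂PO₄⁺, which probably continues to ionize HCl at lower efficiency. The ratio could inflate chlorine in the richest feeds by about a quarter, making those plants seem to take up less.

1. We will document the choice of metal using aqueous formation constants, which help predict gas-phase selectivity. Candidates must be multiply charged, must not hydrolyze strongly, and must have a first chloride log K exceeding both 1 and the nitrate value. Nitrite binding will also be reviewed, since the plasma makes HNO₂.

2. We will confirm lead's suitability against other candidates by comparing sensitivity, both alone and divided by total reagent ion intensity, with hydrates included.

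3. We will measure a constant chlorine concentration at phosphorus levels from zero to 500 µmol/L. This step determines the correction. Each level will give the response relative to the clean standard, S, and the remaining fraction of original reagent ions, f. Wide scans will identify new lead species.

4. We will interpolate with S ≈ f + α(1 − f), fitting α as the apparent relative reactivity of the converted ions. A value near 0.7 is plausible, but the expression is unvalidated, and measured responses will take precedence.

5. We will subtract blanks, which capture chloride from the lead electrolyte, divide each response by the appropriate S, and read the concentration from the clean calibration.

6. We will check spike recovery in every regime, since these expectations rest on model compounds and may not hold in spent nutrient solution. If recovery is poor, we will remeasure S in that solution before comparing uptake.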